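When does a missing signal mean a missing object? An antiserum against a protein's tail can stop detecting it once a tag is fused there, possibly because binding needs the free end. The blot is blank, although an antibody against another region finds the protein.

In X-ray scattering, peptide β-sheets are recognised by a peak at 4.8 Å. Some sheets lack it, possibly because their strands pack obliquely, yet infrared spectroscopy still detects them. Both tests depend on one feature that the target can do without.

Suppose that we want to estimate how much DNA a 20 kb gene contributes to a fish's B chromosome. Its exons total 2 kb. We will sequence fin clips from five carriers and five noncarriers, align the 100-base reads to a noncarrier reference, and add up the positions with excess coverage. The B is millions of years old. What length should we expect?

Here too, detection rests on a dispensable feature, close resemblance to a standard, and whatever loses it goes uncounted. The aligner corresponds to the antiserum, and diverged introns to the tagged protein. If the exons stayed conserved while the introns became unalignable, expect about 2 kb, even from a complete duplicate. We would understate its length roughly tenfold and might call it a retrocopy, an intronless copy made from RNA.

Exon-only excess fits either structure. Before reporting a length, align carrier and noncarrier long reads with a genomic aligner. Excess throughout the gene, with many more variants in introns, indicates a complete duplicate. Because standard settings can miss real retrocopies, separately realign candidate reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP. Accept the shorter length only if genomic reads join exons directly.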